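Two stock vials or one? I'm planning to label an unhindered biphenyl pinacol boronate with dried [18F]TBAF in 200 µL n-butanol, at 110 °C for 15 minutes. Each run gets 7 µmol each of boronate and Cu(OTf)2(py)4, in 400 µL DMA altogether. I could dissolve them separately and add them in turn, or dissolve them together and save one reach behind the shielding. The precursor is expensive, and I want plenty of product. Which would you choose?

Best answer: Pooling reagents also fixes the sequence in which they can react. Once a metal shares a vial with one partner, it can never have time alone with the other. If that private encounter helps the reaction along, the shortcut lowers the yield even though the final composition is unchanged.

Your single vial would deny copper any time alone with fluoride. That interval matters in this chemistry, probably because a copper–fluoride complex forms and then reacts more readily with the boronate. At 7 µmol you could lose around half your conversion, and end up buying more precursor to recover it. By comparison, a five-minute wait costs about 3% of your fluorine-18 through decay.

Use two vials, with copper first and a pause before the boronate. Put the copper complex, about 4.9 mg, in 100 µL DMA and the boronate in the other 300 µL. Stir the copper solution with your fluoride for 5 minutes at room temperature, and only then add the boronate and heat. Five minutes is a working value, and the near doubling isn't established across substrates, so check both methods in replicate on your biphenyl. If the advantage holds, keep the pre-stir and try trimming boronate and copper together.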